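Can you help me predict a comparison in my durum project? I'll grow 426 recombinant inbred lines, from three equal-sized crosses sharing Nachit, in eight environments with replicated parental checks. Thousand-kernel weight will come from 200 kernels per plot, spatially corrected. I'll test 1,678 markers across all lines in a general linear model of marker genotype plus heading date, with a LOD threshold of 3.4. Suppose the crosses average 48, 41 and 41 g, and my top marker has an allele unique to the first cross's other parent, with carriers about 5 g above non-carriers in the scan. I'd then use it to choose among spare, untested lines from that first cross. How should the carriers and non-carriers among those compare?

I notice that every carrier belongs to the heaviest cross, while the model has no term for family. So I want to know what difference a marker with no effect would show.

Each cross has 142 lines. About 71 lines from the first cross are carriers, averaging 48 g. The non-carriers comprise their 71 siblings at 48 g and 284 other lines at 41 g, averaging 42.4 g. Family membership alone therefore gives a 5.6 g advantage, which covers the whole observed signal. Heading date might absorb a little of that, but it cannot substitute for family, and neither eight environments nor the LOD threshold removes this bias.

Could the marker still have a substantial effect? A true within-cross difference of d would give a pooled difference of about 5.6 + 0.6d. A real 5 g effect should thus appear as roughly 8.6 g, whereas the observed 5 g implies something near zero.

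I expect carriers and non-carriers among your spare lines both to average about 48 g, with little or no gain from selecting on this marker. Before choosing lines, rerun the scan with cross as a fixed effect and compare the genotypes within the first cross.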